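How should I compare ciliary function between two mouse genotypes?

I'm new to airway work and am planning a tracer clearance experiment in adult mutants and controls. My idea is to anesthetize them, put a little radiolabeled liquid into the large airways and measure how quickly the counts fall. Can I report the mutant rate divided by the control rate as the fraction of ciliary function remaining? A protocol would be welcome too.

**Best answer**

That ratio could be badly misleading. Breathing can clear liquid from the large airways without help from cilia, so a mouse with no ciliary motion can score around 0.8. A mouse lacking ciliated cells altogether can score around 0.5.

Measure immediately after euthanasia instead. Both kinds of defective mouse then clear next to nothing, while healthy cilia carry on at most of the usual clearance rate.

1. Use animals aged 8–12 weeks, and have the camera and tracer ready first.
2. Euthanize with an overdose of ketamine/xylazine right before delivery. Keep the body at 37°C and add subcutaneous markers for aligning frames.
3. Through PE-10 tubing, slowly place 150 nL of technetium-99m sulfur colloid, about 10 µCi, near the tracheal bifurcation. Use the same site every time.
4. Get the gamma camera running within about 30 seconds and collect 15 minutes of images. Leave the stomach out of your counts.
5. Work out percent cleared, which is 100 × (1 − remaining counts/initial counts).
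6. Fit the first five minutes and compare that slope with the slope from matched controls euthanized the same way.

Don't try to rescue live data by treating a cilia-defective mouse as a blank. Breathing makes little extra difference when cilia are working, so you would remove transport that belongs to them.

Not every lab sees the same masking, so run normal and known cilia-defective mice both breathing and euthanized. If your defective mice scarcely move tracer while alive, your live design is fine. If they move it after death, check whether the drop is spreading or some cilia still beat. If normal mice become much slower after death, fix any chilling, lag or tubing injury, and give up the postmortem approach if they stay slow. With any other outcome, or no chance to pilot, take your ratio from freshly euthanized animals.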